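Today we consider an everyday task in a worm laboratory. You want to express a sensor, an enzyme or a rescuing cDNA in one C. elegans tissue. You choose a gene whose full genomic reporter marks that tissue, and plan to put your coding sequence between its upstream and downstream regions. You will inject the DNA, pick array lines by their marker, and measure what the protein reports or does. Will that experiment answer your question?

That depends on whether the part you discarded was needed. The original reporter had the gene's introns, and yours doesn't. For glb-12, the consequence is clear: the flanks drive somatic gonad expression from arrays only if native introns are there too. Leave them out, and you can have healthy marker-positive lines with no signal, or blame a sound protein for a failed rescue.

Remarkably, those introns work even when injected as separate pieces of DNA. They possibly carry enhancers that land near the promoter as the array assembles. Your own gene could behave quite differently from glb-12, so here is how to find out.

Begin with the map of the reporter that defined the pattern, and note which native sequences you are dropping. If your coding sequence has synthetic introns, carry on with the check anyway, since it would be a gamble to assume they do the same job.

Next, amplify the native introns from genomic DNA as short products. Take them all unless you know which ones count. For glb-12, you need three products: intron 1, introns 2 and 3 together, and intron 4.

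Then add the fragments to your injection mix at 2–6 ng/µL. Three fragments at 2 ng/µL apiece make a sensible start. Supply your construct as a linear PCR product, at 50 ng/µL for a sensor and 25 ng/µL for a rescue or enzyme construct. With glb-12, all three kinds give working lines this way. Building the introns in may be every bit as good, but it takes another round of cloning.

Finally, inject with and without fragments, keeping total DNA equal, and look directly at the target tissue in about ten animals from each of three lines per mix.

So, for the experiment we began with, prepare both mixes, and collect your data from lines in which you have seen that tissue express the construct.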